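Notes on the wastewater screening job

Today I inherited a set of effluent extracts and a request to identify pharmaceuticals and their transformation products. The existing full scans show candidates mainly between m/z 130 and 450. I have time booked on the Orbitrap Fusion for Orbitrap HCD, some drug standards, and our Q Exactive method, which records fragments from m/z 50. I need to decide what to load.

I shouldn't copy that 50, however well it worked before. Fusion fragments fade beyond roughly five times the first mass, so I would weaken spectra for drugs above about 250. I'll start at 85, reaching around 425, and catch small fragments from compounds like metformin in another injection from 50. Reports from other labs conflict, so I'll first run verapamil from 50, 70, 85 and 100 with energy and filling fixed. If its heavy ions gain absolute intensity as the start rises, our instrument has the limitation.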